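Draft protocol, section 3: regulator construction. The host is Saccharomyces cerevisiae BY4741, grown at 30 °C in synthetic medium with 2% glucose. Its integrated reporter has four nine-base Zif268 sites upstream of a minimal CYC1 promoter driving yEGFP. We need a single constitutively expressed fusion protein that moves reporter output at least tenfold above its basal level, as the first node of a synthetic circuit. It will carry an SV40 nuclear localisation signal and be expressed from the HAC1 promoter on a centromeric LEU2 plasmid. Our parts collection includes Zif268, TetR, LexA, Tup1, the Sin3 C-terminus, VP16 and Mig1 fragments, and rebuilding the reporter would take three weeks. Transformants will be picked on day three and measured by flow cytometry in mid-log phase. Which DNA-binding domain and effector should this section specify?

The reporter settles the DNA-binding domain for us. TetR and LexA cannot recognise Zif268 sites, and neither offers anything worth a three-week rebuild. For the effector, we need output to rise from a minimal promoter that should start nearly silent. Tup1, Sin3 and the Mig1 repression fragments would push it towards autofluorescence, which leaves VP16.

Zif268 comes from mouse and VP16 from a herpesvirus, so we should ask whether they need anything yeast lacks. The three zinc fingers fold and bind DNA on their own, and synthetic medium supplies zinc. VP16 needs host partners to reach its natural targets, but our fusion bypasses that step, and its acidic activation domain recruits yeast coactivators well.

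Glucose could worry us, because native CYC1 is glucose repressed. That regulation acts mainly through upstream sequences which the minimal promoter lacks. Mig1 also binds GC-rich sites in glucose, but the canonical Zif268 site, GCGTGGGCG, lacks its preferred run of four guanines, so we have no particular reason to expect interference.

The HAC1 promoter deserves a look too, since Hac1 protein normally appears only under ER stress. However, that block requires the intron to pair with the 5′ untranslated region, and our construct has no HAC1 intron. We should get steady, moderate expression, which also limits the toxicity seen when VP16 is heavily overproduced. Centromeric plasmid variation may broaden the flow distribution, but BY4741 is a leucine auxotroph, so ordinary selection will maintain the plasmid, and four binding sites should give us ample signal.

We can be confident of activation, and tenfold is very likely, although the exact ratio will depend on basal fluorescence. Section 3 should specify the Zif268 DNA-binding domain fused to the VP16 activation domain, with the SV40 signal, promoter and plasmid as drafted.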